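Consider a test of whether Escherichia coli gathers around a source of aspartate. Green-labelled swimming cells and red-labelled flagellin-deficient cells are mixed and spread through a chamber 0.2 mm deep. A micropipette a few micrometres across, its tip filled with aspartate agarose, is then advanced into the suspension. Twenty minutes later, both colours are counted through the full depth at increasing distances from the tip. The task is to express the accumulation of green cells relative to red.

Profiles like these arise from where the cells started and how they moved afterwards. Non-swimmers diffuse so slowly that they largely preserve their starting distribution.

That can make them a poor reference when a suspension is loaded around a gel that has already set. A cell-free layer probably lingers against the gel, and only swimmers cross it quickly, so dividing by non-swimmer counts exaggerates attraction. Here, however, a fine tip entered liquid already populated by both strains. The suspension had no earlier layer to displace, and the ordinary ratio is appropriate.

Count each colour in rings about 10 µm wide around the tip, and divide by the sampled volume to obtain densities G(r) and R(r). Normalize each to its distant plateau, then calculate

E(r) = [G(r)/G(far)] / [R(r)/R(far)].

Pool rings where counts are sparse, and average across independent chambers. The red profile should be approximately flat, and values of E above one indicate accumulation of swimmers. A tip containing buffer agarose shows whether that accumulation requires aspartate.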